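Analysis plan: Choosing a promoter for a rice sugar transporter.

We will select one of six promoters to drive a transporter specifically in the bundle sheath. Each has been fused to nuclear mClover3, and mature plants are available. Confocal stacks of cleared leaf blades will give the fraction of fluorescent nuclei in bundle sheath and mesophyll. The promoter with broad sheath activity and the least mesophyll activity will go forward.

Ranking will begin only after reporter retention is checked. Brief fixation before ClearSee can erase signal, probably from dim cells first, so a leaky promoter could appear specific.

Because our reporter is mClover3, every blade will receive two or three adaxial razor scrapes while wet, followed by three hours of fixation. The 1.5 hours adequate for mTurquoise2, mKOκ and tdTomato does not transfer. We will not substitute mNeonGreen, which survives poorly despite scraping or overnight fixation.

Segments of 5 mm will be fixed in fresh 4% formaldehyde with 0.1% Silwet L-77 at room temperature, under vacuum cycled five times initially and at 15-minute intervals. Two one-minute PBS washes will precede clearing.

The likely size of any loss is unknown. We will therefore compare live scraped, freshly fixed and cleared portions of a weakly positive leaf at matched depth and settings, with wild type defining background. Fading of shallow nuclei, or scraping damage to the mesophyll being scored, will trigger revised preparation. We will then divide positive by total nuclei for each tissue and rank the promoters.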